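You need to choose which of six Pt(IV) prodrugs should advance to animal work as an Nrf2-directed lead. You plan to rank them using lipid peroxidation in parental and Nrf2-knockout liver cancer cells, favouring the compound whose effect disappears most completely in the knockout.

Peroxidation follows uptake and activation, so this ranking could reward poor drug release in the knockout. With one Pt(IV) nanoparticle, Nrf2 loss erases the response while cisplatin stays effective, probably by slowing activation. Check your series against vehicle and free cisplatin in both lines, as labs report conflicting results. For each candidate and genotype, track total platinum, intact prodrug and freed ligand by mass spectrometry. Glutathione cannot replace this, since protein cysteines can reduce Pt(IV). Choose the lead from comparisons at matched active-drug exposure.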